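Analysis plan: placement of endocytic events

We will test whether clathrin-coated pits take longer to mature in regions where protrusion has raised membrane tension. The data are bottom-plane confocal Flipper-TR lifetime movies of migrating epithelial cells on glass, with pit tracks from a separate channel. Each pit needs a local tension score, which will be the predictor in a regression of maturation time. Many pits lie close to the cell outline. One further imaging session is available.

Score pits by lifetime relative to actin-arrested cells at the same distance from the outline. Raw lifetime would rank peripheral pits as tense even beside retracting edges. Adhesion to glass lowers lifetime by around 0.25 ns, so free membrane entering the slice at the outline produces an actin-independent rim of 1–2 µm. The regression could then mistake an effect of position or adhesion for one of protrusion.

1. We will use the remaining session for shape-matched cells given 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The rim ends where their profile flattens.
2. We will classify sectors at ±0.2 µm/min and build profiles extending at least 10 µm inward.
3. Each pit will receive its sector's value of Δτ(d) = τ_untreated(d) − τ_arrested(d). Only a sustained, roughly linear decline beyond the rim will count as a protrusive gradient.
4. Because subtraction is established only on micropatterns, we will repeat the regression without pits in the outer 2 µm.

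Scores will remain in nanoseconds, since lipid composition also affects lifetime and conversion to tension needs cell-specific calibration.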